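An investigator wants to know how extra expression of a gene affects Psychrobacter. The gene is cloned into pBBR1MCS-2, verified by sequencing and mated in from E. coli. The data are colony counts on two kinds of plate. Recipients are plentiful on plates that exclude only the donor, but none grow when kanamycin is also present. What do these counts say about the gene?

Concluding that the gene is harmful would blame the insert for something the backbone may do alone. Consider what a resistant colony requires. Transconjugants per recipient are roughly T × R × V, where T is the probability of transfer, R is the probability that the delivered replicon is maintained, and V is the probability that the cell then grows under selection with its cargo. A zero cannot identify which factor vanished.

Removing the insert eliminates its effect on V. Using the same donor strain and transfer origin holds T about constant. Adding a native Psychrobacter plasmid's replication gene, promoter and origin then probes R, which can be zero for pBBR1MCS-2 despite its reputation for broad host range.

Accordingly, mate the empty plain vector and this empty shuttle in parallel. Colonies from only the shuttle implicate replication. If both fail, verify transfer into a permissive host, then investigate selection, restriction and other replicons. Confirm plasmid integrity and unselected retention before recloning.

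This check matters because reports conflict, and plain pBBR1MCS-2 serves in at least one strain. For any untested recipient, begin with an empty native shuttle.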